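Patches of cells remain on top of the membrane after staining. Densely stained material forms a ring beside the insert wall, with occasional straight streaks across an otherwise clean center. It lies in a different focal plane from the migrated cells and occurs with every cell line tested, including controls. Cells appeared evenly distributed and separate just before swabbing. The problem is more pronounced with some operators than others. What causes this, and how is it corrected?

These are nonmigrated cells left behind by incomplete swabbing. A rounded swab misses the angle where the membrane meets the wall, leaving a ring, and gaps between strokes leave straight streaks. The separate focal plane, even distribution before swabbing and dependence on the operator all support this.

The correction is to clean the edge deliberately. Empty the insert and wipe the upper face with a cotton swab moistened with PBS, using gentle, overlapping strokes in two directions at right angles. Then run a fine-tipped cotton or foam swab twice around the perimeter, rotating it so that a clean surface keeps meeting the membrane. Rinse with PBS and repeat with a fresh swab, since a loaded one redeposits cells. Standard swabs are often too bulky for 24-well inserts, although flattening the tip with forceps helps. Extra pressure should be avoided because it can stretch or detach the membrane, and the insert should be held so that its underside never rubs against the bench.

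Cells generally come away most easily before fixation, but each insert must then be fixed promptly so that the underside does not dry. For large batches, fixing first and swabbing afterward is a reasonable alternative, provided everyone follows the same order.

Inspect each insert after staining and before cutting or mounting the membrane, focusing on both surfaces. Residual cells are now easy to see and can usually be removed with another damp swab, which may also rescue the existing inserts. To confirm the technique, have each operator clean a spare insert soon after the cells attach, before appreciable migration. It should be almost blank when stained.

Where residue cannot be removed, count only cells in the lower focal plane, using predetermined fields and excluding the same peripheral margin in every insert. Affected inserts should not be measured by dye elution, because stain from the upper cells would be read as migration.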